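Does no response mean no ability to respond? The enzyme UltraID tags neighbouring proteins with biotin. A brief, dilute biotin pulse suits cell lines, yet can leave primary T cells apparently unlabelled, possibly because their own enzymes compete for it. More biotin for longer works.

Similarly, stripes of a guidance protein repel one population of embryonic neurons while another seems indifferent, until fivefold more protein makes it gather on them. In each case, a borrowed dose conceals a real capacity.

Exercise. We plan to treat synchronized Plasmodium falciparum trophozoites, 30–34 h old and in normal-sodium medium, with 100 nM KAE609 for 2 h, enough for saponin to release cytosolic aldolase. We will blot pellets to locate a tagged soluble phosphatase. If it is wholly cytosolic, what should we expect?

Solution. The dose is justified by something other than the target, and wherever thresholds differ, the less responsive party can look inert. Aldolase corresponds to the cell lines and repelled neurons. The phosphatase may need more drug, leaving a band that would be mistaken for an organellar pool.

Aldolase loss does not prove that the cytosol has emptied. For unknown reasons, another cytosolic enzyme can leak partly at 100 nM but completely at 1 µM. Run both doses and vehicle for 2 h, using a saponin lot that releases aldolase only after drug treatment. Check that mitochondrial and apicoplast markers persist, and assign location from the 1 µM pellet.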